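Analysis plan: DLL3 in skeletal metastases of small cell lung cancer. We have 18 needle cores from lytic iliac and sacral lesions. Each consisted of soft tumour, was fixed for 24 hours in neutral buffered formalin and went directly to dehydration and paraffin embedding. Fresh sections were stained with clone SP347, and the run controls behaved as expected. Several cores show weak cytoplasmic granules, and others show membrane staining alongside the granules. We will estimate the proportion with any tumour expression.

All evaluable cores will be scored in the usual way. Bone specimens need special caution when they have spent a day or two in formic/hydrochloric acid, which can weaken real DLL3 staining and give negative cells a false membranous signal. These cores passed straight from formalin to paraffin processing and were never decalcified, so that concern does not apply.

Two readers will independently estimate the percentage of tumour cells at each intensity, recording cytoplasmic and membranous staining separately. Each will calculate an H-score as 1 × percent weak + 2 × percent moderate + 3 × percent strong, giving a value from 0 to 300. They will settle disagreements by joint review.

Cores with weak granular staining will count as positive. So will those with mixed staining, because membrane signal can accompany genuine cytoplasmic expression in routinely processed tumours. Unstained cores will count as negative. We will report positive cores as a proportion of all evaluable cores, with a 95% confidence interval. No core needs to be withheld or replaced because it came from the skeleton.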